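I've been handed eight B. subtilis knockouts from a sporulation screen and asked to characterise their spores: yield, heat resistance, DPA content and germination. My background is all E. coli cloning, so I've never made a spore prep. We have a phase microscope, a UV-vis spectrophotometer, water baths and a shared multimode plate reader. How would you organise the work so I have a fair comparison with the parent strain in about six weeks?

I'd make three independent preps of every strain, with the parent in each batch. Spend week one confirming the knockouts and practising on the parent, weeks two to four on preps and assays, and the rest on repeats.

Grow 50 mL cultures in Difco sporulation medium in 250 mL or larger flasks, shaking at 37°C for 48 hours without antibiotics. For yield, plate before and after 20 minutes at 80°C. Also count spores under phase, since heat-sensitive or poorly germinating mutants can masquerade as poor sporulators.

Wash in cold water over several days until at least 95% are free spores, then store at 4°C. Use a 50% Histodenz cushion for stubborn preps, but keep the upper layer, where DPA-poor spores may sit. Avoid lysozyme, which kills coat mutants.

For heat resistance, plate after 0, 10, 20 and 40 minutes at 90°C. For DPA, boil for 20 minutes and assay the supernatant with 50 µM terbium chloride (excitation 272 nm, emission 545 nm), subtracting an unboiled aliquot of each prep and normalising to chamber counts. If the reader can't excite that low, use the ferrous iron colour assay at 440 nm. Don't rely on absorbance at 270 nm alone, since nucleotides and proteins also absorb there and could hide a mutant's low DPA.

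For germination, heat activate at 70°C for 30 minutes, cool, add 10 mM L-alanine and follow OD600 at 37°C, including a no-alanine control. The parent should fall by roughly half. Book the reader now.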